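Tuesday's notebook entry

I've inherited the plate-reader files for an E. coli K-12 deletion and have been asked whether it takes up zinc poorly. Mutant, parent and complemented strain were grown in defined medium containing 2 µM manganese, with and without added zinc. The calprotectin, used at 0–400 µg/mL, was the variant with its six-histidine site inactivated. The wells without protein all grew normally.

I should analyze these plates in the ordinary way, with no change of medium. I'll inspect the curves, take growth at around 10–12 hours, and divide by the matching no-protein value for each strain and medium. I'll give an IC50 only where the fit converges.

What would have stopped me? Native calprotectin removes manganese along with zinc. With only 2 µM available, it could hold back parent and mutant alike and bury a zinc phenotype. In that case I'd want the main series repeated with about 25 µM manganese and no added zinc.

But tight manganese binding requires the six-histidine site, and this preparation lacks it. The remaining site binds zinc, so raising the dose leaves the manganese available. The healthy untreated wells tell me the medium itself is adequate.

I can therefore read extra sensitivity in the mutant as support for a zinc-uptake defect. Calprotectin assays give mixed results across labs, so before signing off I'll check that both added zinc and the restored gene remove any gap.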